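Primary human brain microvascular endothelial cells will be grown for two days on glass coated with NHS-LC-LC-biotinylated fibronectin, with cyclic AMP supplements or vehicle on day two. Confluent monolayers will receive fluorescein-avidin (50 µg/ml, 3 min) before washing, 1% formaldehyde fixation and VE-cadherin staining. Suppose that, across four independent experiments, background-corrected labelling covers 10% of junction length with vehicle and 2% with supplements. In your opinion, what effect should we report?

My first question is whether biotinylation changes the monolayer. The reagent modifies lysines, while the main integrin-binding motif, RGD, contains none. Heavy labelling could still weaken adhesion, but both groups share the coating, reach confluence and have two days to add their own matrix. With 90% of vehicle junction length excluding the probe, I see little sign of a defect large enough to create a fivefold treatment difference.

Next I compare delivery with capture. Avidin at 50 µg/ml is about 0.75 µM, or 450 molecules per cubic micrometre. With a diffusion coefficient of roughly 60 µm²/s, it travels around 150 µm in three minutes, against a junction depth of a micrometre or so. That puts tens of thousands of molecules within reach of each square micrometre, comparable to a packed avidin layer, and only a small fraction of the surface is exposed. Open gaps should therefore label readily without exhausting the probe. Binding is effectively irreversible, and washing precedes fixation, so later gaps should add little. Large leaks may saturate and very slight ones remain below threshold, which means I can measure the extent of leakage better than its rate.

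I would report that cyclic AMP supplementation reduced the fraction of junction length detectably permeable to avidin from 10% to 2%, a fall of 8 percentage points, or 80% (fivefold), with an interval calculated from the four experiments. That supports tighter junctions in this three-minute assay, although it does not imply that total flux or small-solute permeability fell by the same factor.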